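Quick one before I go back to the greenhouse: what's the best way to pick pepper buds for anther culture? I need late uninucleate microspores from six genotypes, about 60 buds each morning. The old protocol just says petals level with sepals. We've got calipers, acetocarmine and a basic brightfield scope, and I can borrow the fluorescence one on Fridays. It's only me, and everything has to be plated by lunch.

Pick by eye using the petal to sepal ratio, but calibrate it once for each genotype. Petals level with or slightly longer than the sepals is a good starting point, though the best window shifts between genotypes.

Use a Friday afternoon for calibration:

- Take three buds per genotype in each of three classes, with petals just shorter than, level with and just longer than the sepals.
- Record bud length and anther colour, then squash one anther per bud in DAPI at about 1 µg/mL with 0.1% Triton X-100, if you can get some. Leave it for 10 to 15 minutes in the dark.
- Score about 50 microspores. Late uninucleate cells have one nucleus pushed against the wall by a large vacuole. Choose the class where these dominate, and accept some early binucleate cells, which also respond.
- Photograph the best buds beside a ruler to make a picking card.

Acetocarmine also works if you need to start sooner, although the wall makes nuclei harder to see. Gentle warming and a trace of iron help, as does overnight fixation in 3:1 ethanol and acetic acid.

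Each morning then needs no microscopy:

- Pick about 12 buds per genotype early, to end up with 60 after rejects, and keep them in labelled tubes with damp paper in a cool box.
- Sterilise the six lots in parallel, with 30 seconds in 70% ethanol, 10 minutes in 1% sodium hypochlorite with a drop of Tween, and three sterile rinses.
- Check the anthers as you plate. Pale green to yellowish ones with a purple tinge at the tip are usually right, while mostly purple ones are too old. For genotypes without anthocyanin, rely on petal ratio and length.

Allow two to three hours for dissection. Recheck a couple of buds per genotype each Friday, since the window drifts with plant age and temperature, and strip off young fruit to keep good buds coming.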